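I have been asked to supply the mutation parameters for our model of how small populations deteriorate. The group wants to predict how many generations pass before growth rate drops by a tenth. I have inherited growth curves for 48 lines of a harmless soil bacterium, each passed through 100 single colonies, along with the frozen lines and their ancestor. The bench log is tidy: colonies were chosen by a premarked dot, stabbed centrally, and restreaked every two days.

My forecast will rest on the loss of growth rate per generation, so I need to know what produced that loss. The central stab worries me. A colony's interior is starved and probably rewards survival over speed, and these lines were drawn from it a hundred times. That tends to yield slower, hardier lines. If I attribute the whole slowdown to unselected mutation, I will predict deterioration too early.

I will label the existing data as center-picked and compare the lines' heat and ethanol survival with the ancestor's. Better survival would support my concern. The size and genetic basis of the effect are unknown for this organism, so I have no correction factor. Rerunning from colony edges would only bias the answer the other way.

For a defensible input, I need new lines founded from mixed whole colonies. I will dot each plate before inoculation and choose the closest isolated colony. At exactly two days, I will collect it completely, margin and all, avoiding its neighbors. I will vortex it in 1 mL of sterile phosphate-buffered saline until it is free of clumps, then plate straight away at a dilution worked out beforehand. Periodic dilution counts will give me viable cells per colony, N, and I will convert transfers to generations using log₂N per transfer.

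Even then, competition during colony growth will enrich helpful mutations and deplete harmful ones. I will therefore simulate repeated rounds of growth to N and random choice of one founder, matching our transfer count, with growth effects switched on and off. I will check the simulated mean fitness, between-line variance, and share of improved lines against the real ones.

The modelers will get every compatible pairing of mutation rate and beneficial fraction, narrowed by mutation counts from sequencing. Their forecast should be a range too.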